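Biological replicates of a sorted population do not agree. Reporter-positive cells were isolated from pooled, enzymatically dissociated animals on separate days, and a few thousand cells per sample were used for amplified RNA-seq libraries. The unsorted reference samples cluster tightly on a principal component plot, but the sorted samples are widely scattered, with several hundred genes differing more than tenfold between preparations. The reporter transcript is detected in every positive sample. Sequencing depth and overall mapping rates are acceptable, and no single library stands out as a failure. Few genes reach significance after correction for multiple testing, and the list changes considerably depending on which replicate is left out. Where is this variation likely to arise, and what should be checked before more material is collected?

The likeliest source is the small amount of RNA in the sorted samples. When few molecules reach amplification, moderately expressed genes drop out or are overamplified at random, producing tenfold differences despite good depth and mapping. Variable contamination is a close second. The tight references exclude neither, since they probably had more input, and detecting the reporter does not establish purity.

The existing data should separate the main causes:

1. Check library complexity. Compare genes detected, duplication, cDNA yield and PCR cycles. If the discordant genes are unrelated and jump between zero and high counts, low input is responsible. Sort more live cells directly into lysis buffer, use fewer cycles, and choose a protocol with unique molecular identifiers.

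2. Look for other tissues. If muscle, gut or skin markers rise together as reporter abundance falls, purity is varying. Use a viability dye, doublet exclusion and a reporter-negative control, and wash cells to reduce free RNA.

3. Look for dissociation stress. Heat shock and immediate early genes that track digestion or waiting time call for shorter, fixed timings and cold handling.

4. Compare stages and gates. Shifting subtype or developmental markers suggest that different positive cells were captured each day. Overlay the saved sort files, then tighten staging and digestion endpoints.

Before collecting in earnest, run one pilot. Sort two aliquots from one dissociation, plus a double-sized aliquot whose lysate is split into two libraries, and dilute reference RNA to the same input in duplicate. Disagreement between the split lysates or diluted references implicates library preparation. Disagreement only between separate aliquots points to sorting or extraction. If everything agrees, the variation arises between days. Reanalyse some sorted cells for purity at the same time.

If input cannot be raised, pool sorts for each replicate, aim for five or six replicates, and prepare the libraries together. Filter out genes detected in only one or two samples, and treat the current list as provisional.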